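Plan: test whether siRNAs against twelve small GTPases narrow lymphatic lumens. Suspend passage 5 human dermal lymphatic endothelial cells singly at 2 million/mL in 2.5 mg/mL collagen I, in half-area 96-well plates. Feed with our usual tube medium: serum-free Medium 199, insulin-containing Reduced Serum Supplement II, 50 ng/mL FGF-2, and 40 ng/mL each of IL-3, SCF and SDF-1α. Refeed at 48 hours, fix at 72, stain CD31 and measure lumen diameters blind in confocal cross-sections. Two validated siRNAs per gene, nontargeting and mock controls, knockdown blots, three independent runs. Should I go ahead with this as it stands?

At 2 million cells per mL, each cell gets a cube of gel about 80 micrometres across, so neighbours are within reach of extending processes. A gel of around 30 microlitres holds 60,000 cells, which makes the medium work hard, but they will hardly divide without serum and I refeed at 48 hours. I see no reason to change the density or feeding.

Will the knockdown last? If I transfect a day or two before embedding, I fix on day four or five, with little division to dilute the siRNA. That should cover lumen formation, and the blots will expose any stubborn protein. CD31 is often weaker on lymphatic than on blood endothelium, but it only has to outline cavities ten or more micrometres wide, which confocal sections can resolve.

What I have assumed is that the controls will make such cavities. IL-3, SCF and SDF-1α with FGF-2 and insulin is a recipe built around blood vascular endothelium, and its being our usual medium does not establish that it works for dermal lymphatic cells. The doses are a few nanomolar, ample if the receptors and downstream responses are there. Yet I am supplying no VEGF-C, no VEGF-A and no serum, so these cells lose major survival and morphogenetic cues just as I isolate them in collagen. FGF-2 and SDF-1α may carry them, but I could also get rounded cells and thin cords. A 30 percent narrowing of a 20 micrometre lumen is six micrometres, whereas in a three micrometre slit it is about one, near my axial resolution. Mock controls would reveal that floor only after I had spent 24 siRNA transfections and their blots.

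I will hold the screen for one 72-hour pilot with nontargeting-transfected lymphatic cells, comparing our medium with and without VEGF-C. I put poor baseline lumens at roughly even odds, easily enough to justify a week. Then I will run the screen in whichever medium gives plentiful open lumens, provided one does.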